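A marine ecologist could be forgiven for thinking that a sterilising filter catches every cell. I've been reading that many small microbes go straight through, so the community on the membrane is short of its tiniest members. Only examining the filtrate reveals this. What I take from it is that a separation's reputation doesn't establish where any particular component ends up.

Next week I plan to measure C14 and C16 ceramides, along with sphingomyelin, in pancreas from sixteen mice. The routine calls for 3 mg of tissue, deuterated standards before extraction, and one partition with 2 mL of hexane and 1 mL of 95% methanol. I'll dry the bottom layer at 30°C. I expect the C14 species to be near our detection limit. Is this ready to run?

I'm trusting a step known for keeping polar lipids to keep all of mine. The methanol is my membrane and the hexane my filtrate, so ceramide crossing over would shrink my peaks. The standards can correct a ratio, but they can't rescue an undetectable peak, and I might record C14 as absent.

The filter sorts by size, which tempts me to hope that shorter chains stay behind. That part doesn't carry over, as ceramide losses show no evident chain-length trend. The whole class responds strongly to water. With anhydrous methanol as the baseline, I should expect less than half the signal at 5% water, and about three quarters at 2%.

I'll therefore change the methanol phase to 980 µL of methanol plus 20 µL of water. That removes most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides. I'll partition only once, and dilute the cleaned extract less than I would a crude one.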